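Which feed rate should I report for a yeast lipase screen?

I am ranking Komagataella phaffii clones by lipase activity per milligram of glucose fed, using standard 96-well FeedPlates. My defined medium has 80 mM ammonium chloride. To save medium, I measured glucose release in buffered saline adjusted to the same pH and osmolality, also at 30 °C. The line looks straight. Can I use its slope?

Best answer: Measure the slope again in your complete medium, leaving out only the yeast. Your saline value is probably about double the real feed. Ammonium lowers the assayable glucose coming from standard plates, possibly through a reaction inside the silicone, and beyond roughly 20 mM the loss settles at about half. Matching pH and osmolality cannot capture that. Harvest triplicate wells throughout the run, account for evaporation, and regress glucose mass on time over the linear stretch, keeping the intercept. Don't simply halve every plate's figure, though, because one high-release formulation is almost insensitive.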